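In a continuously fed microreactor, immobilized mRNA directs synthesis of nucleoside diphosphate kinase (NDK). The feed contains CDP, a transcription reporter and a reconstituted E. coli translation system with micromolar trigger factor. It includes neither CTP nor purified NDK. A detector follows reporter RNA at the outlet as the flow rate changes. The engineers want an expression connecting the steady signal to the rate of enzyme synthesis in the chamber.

The trigger factor in the feed deserves attention, because this chaperone can carry substantial host NDK activity even after stringent repurification.

Let s be the synthesis rate per volume, D the dilution rate and B the NDK concentration entering with the feed. For a stable enzyme in a well-mixed chamber, dE/dt = s + DB − DE, so the steady concentration is E = s/D + B. Flow never flushes B away, since fresh feed replaces it. The reporter responds to all of E, so attributing its signal to s overstates synthesis. If B already supplies enough CTP, the signal barely depends on s.

B is the sum of contributions from every ingredient. Eliminate trigger factor's share by leaving it out, which translation tolerates. Reduce the other shares with two stringent affinity steps per tagged protein and two ribosome washes in 0.33 M KCl with 1% Triton X-100. These treatments can lower s as well.

Experience is limited to one laboratory, so estimate the remaining B against NDK standards and verify that a chamber without mRNA gives less signal.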